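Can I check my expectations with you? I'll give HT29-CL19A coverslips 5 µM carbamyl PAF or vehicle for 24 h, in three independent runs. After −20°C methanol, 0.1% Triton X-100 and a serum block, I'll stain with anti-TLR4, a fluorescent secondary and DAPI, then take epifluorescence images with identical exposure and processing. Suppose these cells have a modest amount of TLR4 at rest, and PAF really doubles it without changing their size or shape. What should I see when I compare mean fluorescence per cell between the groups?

The first thing I notice is the methanol and Triton, which open the cells so that the antibody reaches intracellular TLR4 as well as any at the surface. That suits your question, because intestinal epithelial cells can keep much of their TLR4 inside, and you'll pick up the increase wherever it sits. With size and shape unchanged, twice the protein should give roughly twice the specific signal per cell, provided the camera isn't saturated.

Could antibody sticking or autofluorescence mislead you? To create or cancel a difference, that background would have to change with PAF, and there's little reason to expect that in the same cells, with the same morphology, stained and imaged identically. Methanol also avoids aldehyde-induced fluorescence, and the serum block limits sticking. What remains adds about equally to both groups, so it trims the ratio while preserving the difference. As a rough illustration, if background were a quarter of the resting signal, a true doubling would read as 1.75-fold.

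You should therefore see clearly higher mean fluorescence per cell with PAF, approaching twice the vehicle value but probably somewhat short of it. Individual cells will overlap between groups, but the distribution should shift upward in each run. Choose fields on DAPI, subtract background the same way throughout, and compare the paired run means, with the three runs as your replicates.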